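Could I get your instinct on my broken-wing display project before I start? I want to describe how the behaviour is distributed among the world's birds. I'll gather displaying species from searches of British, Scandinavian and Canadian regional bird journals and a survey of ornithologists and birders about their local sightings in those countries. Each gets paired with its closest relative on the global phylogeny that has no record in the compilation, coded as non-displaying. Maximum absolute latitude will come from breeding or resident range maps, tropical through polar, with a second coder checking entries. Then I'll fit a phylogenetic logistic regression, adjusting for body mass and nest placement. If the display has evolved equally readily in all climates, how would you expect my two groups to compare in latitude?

Let's follow a display from the bird to the spreadsheet. It has to be performed, seen, and then reported in one of our sources. We might worry that tropical birds are less studied, but our filter is much stronger than that: the journals and sightings cover Britain, Scandinavia and Canada. A species confined to Brazil or Australia has almost no route into our displaying group, however well known its display is.

Now we attach latitude. Southernmost Canada is at about 42°N, Britain starts near 50°N and Scandinavia near 55°N. Since we take each range's maximum, practically every displayer gets a high value, often roughly 55 to 75°.

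The comparison species arrive by another route, from the global tree, so they can live anywhere. A tropical plover that displays perfectly well is left out of our compilation and can then return as a northern plover's non-displaying partner. Could pairing rescue us? Close relatives often share latitudes, so some pairs will be similar, but we would need nearly all partners to be equally northern. With widespread groups such as plovers, nightjars and ducks, that is unlikely. Adjusting for phylogeny, mass and nest placement leaves this filter intact, and the second coder will simply confirm the same entries.

So even if the display evolves equally readily everywhere, we should expect the displaying group to sit at clearly higher latitudes, with a positive latitude coefficient produced by where we looked. To describe the global distribution, we need worldwide sources, with absences assigned only to species whose nest defence has been adequately described, and some allowance for research effort. If we keep the present sources, we should draw both groups from well-observed breeders in those countries and limit the conclusion to that region.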